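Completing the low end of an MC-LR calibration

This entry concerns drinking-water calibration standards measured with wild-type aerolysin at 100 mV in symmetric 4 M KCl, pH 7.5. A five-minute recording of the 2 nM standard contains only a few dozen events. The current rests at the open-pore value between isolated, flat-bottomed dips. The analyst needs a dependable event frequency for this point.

Extend the recording and analyse it normally.

1. Consider what the trace says about the low count. Excess microcystin can keep aerolysin occupied with stepped or lasting blockades, as with micromolar MC-LR. Here the pore is open between simple dips, so molecules are merely arriving infrequently. Dilution is unnecessary.

2. Keep the concentration, salt and voltage unchanged, because this point must share its conditions with the rest of the curve.

3. Acquire upwards of 500 events over at least three pores to cover counting noise and pore variation. At 0.15 events per second, for example, allow about an hour in total.

4. Fit the inter-event times to A × exp(−ft), where A is a scale factor, t is the interval and f is the frequency. An exponential applies because captures occur at random.

5. Measure a blank in the same way, since background events matter most near the bottom of the range.

6. Enter the frequency on the calibration curve with its spread between pores, so that later estimates carry a realistic uncertainty.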